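A plant that seems to avoid forest, grassland and farmland alike is easily taken for a lover of edges. It may just grow where maps are poor. Merged land cover scores reflect agreement among source maps as well as vegetation, and disagreement drags down even the leading class.

A reassuring dopamine brain scan can mislead too. Resizing a small head to a standard template leaves the target structure oversized, so a fixed number of its brightest voxels captures only the intense core, and the reading comes out high. In both cases, a uniform procedure lets something irrelevant move the number.

Psychologists face a similar risk.

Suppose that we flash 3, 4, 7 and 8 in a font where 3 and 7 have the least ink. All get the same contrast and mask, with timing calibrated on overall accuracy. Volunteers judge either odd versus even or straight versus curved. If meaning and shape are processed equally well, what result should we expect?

A tie seems natural, but uniform treatment of unequal items can favour one group of answers. Like map quality or head size, each digit's visibility feeds into the score. If the mask hides 3 and 7 best, an apparently empty display hints at "odd". It offers no hint about shape, since one is curved and the other straight.

Parity would then probably win. Imagine that odd digits are seen 30% of the time and even ones 70%. Always guessing "odd" when nothing appears yields 85% correct, against 75% for shape, and meaning would be wrongly declared faster.

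Sharing digits and a mask does not make two judgements comparable. First ask volunteers merely whether a digit was present, leaving half the trials blank. Calculate detection sensitivity, d′, for each person and digit at delays between chance and ceiling. Alter individual contrasts or stroke widths until these agree, and retest. The remedy remains untested, but it should remove the guessing advantage, provided that each digit keeps its settings in both tasks.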